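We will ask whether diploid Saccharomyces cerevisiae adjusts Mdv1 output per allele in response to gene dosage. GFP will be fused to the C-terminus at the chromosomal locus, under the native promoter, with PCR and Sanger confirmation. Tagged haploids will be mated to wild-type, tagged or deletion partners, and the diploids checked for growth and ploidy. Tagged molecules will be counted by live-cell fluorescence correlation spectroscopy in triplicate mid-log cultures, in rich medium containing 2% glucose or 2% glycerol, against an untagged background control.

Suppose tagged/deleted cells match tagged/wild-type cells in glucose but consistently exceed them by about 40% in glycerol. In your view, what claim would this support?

Both strains carry one tagged allele, so unchanged output per allele predicts equal counts. A C-terminal GFP could alter expression or stability, but the same construct is present in both strains, and a constant effect cancels within each medium. To create this result, the tag would have to act differently according to both the partner allele and the carbon source, which is unlikely.

Correlation spectroscopy counts mobile particles, so Mdv1 dimerisation and mitochondrial binding also deserve consideration. However, removing untagged partners would pack tagged chains into fewer, brighter dimers, lowering the count. Freed mitochondrial binding sites would likewise tend to drain the cytosolic pool. Neither readily explains a 40% increase, unless that increase is confined to measurements on mitochondria.

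The result supports partial, carbon-source-dependent dosage compensation of Mdv1, as measured in its mobile pool. The remaining allele yields about 1.4 times as much protein in glycerol, with no detectable adjustment in glucose. Assuming the two alleles normally contribute equally, hemizygous cells reach about 70% of the two-copy level in glycerol and 50% in glucose. The measurement does not distinguish increased synthesis from slower degradation.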